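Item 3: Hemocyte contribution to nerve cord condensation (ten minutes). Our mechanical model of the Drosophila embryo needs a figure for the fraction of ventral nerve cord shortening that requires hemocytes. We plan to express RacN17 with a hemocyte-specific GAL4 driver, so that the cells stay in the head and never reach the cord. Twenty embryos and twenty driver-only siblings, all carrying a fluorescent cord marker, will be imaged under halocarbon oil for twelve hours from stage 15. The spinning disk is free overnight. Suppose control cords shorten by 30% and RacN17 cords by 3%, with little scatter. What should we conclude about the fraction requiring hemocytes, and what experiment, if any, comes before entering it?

Your numbers would give (30 − 3)/30, or 90%, as the shortening lost under RacN17. Reading such a subtraction as a requirement comes from removal experiments, where the cells and everything they do are gone and the remaining embryo is otherwise sound. Your embryos would still contain their hemocytes, crowded into the head with altered Rac signalling.

Several ordinary worries carry little weight. Halocarbon oil permits gas exchange, and the siblings share the driver, marker and illumination, so their 30% shortening would vouch for the imaging. Twelve hours from stage 15 covers most of condensation. A hemocyte-specific driver also makes direct Rac inhibition in neurons or glia unlikely, and twenty embryos per group is ample for this difference.

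The retained cells matter more. They can still secrete diffusible matrix proteins, but if those support the remaining shortening, your fraction only rises from 90% to 100%. Error in the other direction has much more room. Hemocytes are major sources of collagen IV and laminin, and concentrating them around the brain, which is continuous with the cord, risks abnormal anchoring or a wider disturbance of development. A cord that could shorten substantially without hemocytes might then be held back by misplaced ones. If hemocyte-free cords shortened by 15%, for example, your parameter would be 50%. Tight scatter cannot distinguish these explanations, and another migration block would share the ambiguity.

Conclude that stranding hemocytes prevents 90% of shortening, but don't enter that as the fraction requiring them. First ablate them genetically with early hemocyte-specific expression of reaper and hid, confirm their absence before condensation, and repeat the imaging with siblings. Enter the fraction from that comparison. I am fairly confident hemocytes contribute, while inflation by the stranded cells remains an unproven risk.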